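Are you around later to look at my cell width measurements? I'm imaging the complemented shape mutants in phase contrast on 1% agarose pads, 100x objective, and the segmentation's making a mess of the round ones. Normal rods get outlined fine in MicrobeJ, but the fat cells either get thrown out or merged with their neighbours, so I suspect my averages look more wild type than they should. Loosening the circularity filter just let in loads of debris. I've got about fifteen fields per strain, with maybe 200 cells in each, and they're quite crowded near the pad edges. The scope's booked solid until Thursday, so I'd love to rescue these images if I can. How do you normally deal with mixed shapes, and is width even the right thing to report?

Those images are probably rescuable, and you're right that losing fat cells biases the averages towards wild type. I can't look later, but I'd resegment with Omnipose's bacterial phase contrast model, which handles touching and oddly shaped cells well, then measure the masks in MicrobeJ or Fiji.

- Try two fields per strain first, comparing the outlines with hand counts to check that round cells survive.
- Exclude crowded pad edges by the same rule for every strain. A few hundred cells each is plenty.
- If you stay in MicrobeJ, keep circularity loose, raise the maximum width and area, and reject debris by minimum area and contrast.
- If neither works, hand-outline every cell in randomly chosen regions, about 100 per strain, with filenames blinded.

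Width is still useful, but the medial axis becomes unreliable in nearly round cells. I'd report minimum Feret diameter as width, provided the rods are fairly straight, alongside aspect ratio and area. Show the distributions, because partial complementation can give a mixture of rods and spheres that a mean hides. Do statistics on the medians of independent cultures, since fields from one pad aren't biological replicates.

On Thursday, dilute the cells three- to fivefold, let the spot dry before adding the coverslip, and image near the pad centre.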